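Oxygen disappears steadily when the purified enzyme ETF:QO is added to ready-made respiratory vesicles and supplied with electrons. ATP production nevertheless suffers, probably because protons escape through the membrane. I could not budget an ATP yield from that oxygen trace.

Nor could I budget recovered Leishmania cultures from a viability stain. After certain drugs the parasites look intact, yet few cultures regrow, and why lines differ is unknown. Both readouts stop short of the needed product and so promise too much.

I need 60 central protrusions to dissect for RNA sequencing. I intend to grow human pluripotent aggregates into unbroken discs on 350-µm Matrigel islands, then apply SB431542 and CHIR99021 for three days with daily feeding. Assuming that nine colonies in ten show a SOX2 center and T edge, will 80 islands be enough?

Multiplying gives 72, but those are patterned colonies, my equivalent of respiring vesicles or intact parasites. Dissectable protrusions could be far scarcer. Unbroken discs are known to yield mostly domes, generally with normal markers, so I would probably fall well short.

With the parasites, the answer is to measure recovery and start enough cultures. Here I can also improve the rate itself, by inducing when most islands have reached half coverage but retain bare matrix. I will pilot that timing, reseeding with fewer cells if the islands fill overnight. Then I will count protrusions in day-three side views and calculate the number of islands from that fraction, allowing spares for dissection losses.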